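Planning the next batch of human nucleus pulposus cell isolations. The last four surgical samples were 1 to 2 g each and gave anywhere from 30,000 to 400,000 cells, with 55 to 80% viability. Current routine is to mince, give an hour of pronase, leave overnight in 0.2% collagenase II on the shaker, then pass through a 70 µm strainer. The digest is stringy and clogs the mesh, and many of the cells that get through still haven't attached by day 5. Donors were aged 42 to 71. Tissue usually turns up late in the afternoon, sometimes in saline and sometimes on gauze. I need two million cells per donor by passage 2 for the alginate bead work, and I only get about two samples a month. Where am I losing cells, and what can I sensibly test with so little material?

My best bet is that you are overdigesting, then losing survivors on the strainer, trapped in DNA from dead cells and leftover matrix. I would tackle things in this order:

1. Soften the digest. Pronase plus 0.2% collagenase overnight is harsh. Skip the pronase and use 0.025 to 0.05% collagenase overnight in medium with 5% serum, at about 10 mL per gram with slow rocking. Alternatively, refrigerate the tissue in medium and use 0.2% for about four hours next morning.
2. Recover the trapped cells. Add DNase I at 50 to 100 µg/mL for the last 20 minutes, dilute fivefold, and use a 100 µm strainer. Rinse the mesh and spin at 400 g for 10 minutes.
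3. Standardise transport. Gauze dries tissue out, so give theatre pots of cold medium. Record the delay and degeneration grade, since some of the spread will be down to donors.
4. Allow for slow attachment. Seed about 10,000 live cells per cm² in DMEM/F12 with 10% serum and leave them for five to seven days. Stain a few floaters for viability, and replate the rest if alive.

On the next sample, mince and mix everything, then split it by weight between your current and the gentler overnight digest. Compare live cells per gram before and after straining, and attachment at day 7. Try DNase on an aliquot first: if the strings vanish, it was DNA, and if not, try hyaluronidase. Cells still embedded in fragments on the mesh mean that digestion was incomplete. Repeat on two more donors, keeping both halves for expansion.

Two million is only four to five doublings from 100,000 attached cells, which is realistic by passage 2, though your poorest samples may fall short. As insurance, plate the strainer residue as explants and allow two to three weeks for outgrowth.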